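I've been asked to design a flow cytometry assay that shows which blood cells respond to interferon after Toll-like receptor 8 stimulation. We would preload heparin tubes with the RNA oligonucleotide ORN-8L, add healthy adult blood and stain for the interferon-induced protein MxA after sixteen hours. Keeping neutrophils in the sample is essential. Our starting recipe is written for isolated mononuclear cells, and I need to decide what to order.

I'll order only enough for a pilot. ORN-8L induces interferon genes in isolated mononuclear cells, yet in healthy adult blood held six hours in acid-citrate-dextrose it induces mainly inflammatory genes, with no evident interferon signature. That result varies among labs. If it applies to my tubes, blank staining would say nothing about which cells can respond.

I'll compare three doses in blood and matched mononuclear cells from three donors, with medium alone and the small-molecule agonist R848 as controls. Alongside staining, I'll look for twofold rises in IFIT1 and MX1 RNA at sixteen hours. If R848 fails in blood, I'll repair the assay. If ORN-8L fails everywhere, I'll check reagent, dose and delivery. If it fails only in blood, I'll try a different anticoagulant or later sampling, since I need the neutrophils.

Our cytometrist asks, "Is changing the tube or waiting longer certain to bring it back?"

No. Citrate and early sampling are only possible explanations, and plasma itself might interfere. I'll order in bulk only for a condition that induces interferon genes in my pilot blood.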